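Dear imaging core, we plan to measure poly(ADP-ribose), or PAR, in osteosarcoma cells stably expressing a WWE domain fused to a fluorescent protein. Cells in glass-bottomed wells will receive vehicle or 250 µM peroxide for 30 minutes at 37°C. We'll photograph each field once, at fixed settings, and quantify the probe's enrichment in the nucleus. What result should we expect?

Thanks for the details. Photobleaching is the usual first question, but a single exposure per field makes it negligible.

We also considered whether the treatment could act on the reporter itself, since that can counterfeit or conceal a biological change. For instance, degrading the cofactors CBP and p300 can raise an introduced protein's production, possibly masking its weaker grip on chromosomes. Among WWE sensors, the known difficulty concerns split-luciferase versions, whose light is suppressed above roughly 50 µM peroxide, probably by oxidative interference with the enzyme's readout. At your dose, one of those could appear dead.

Your probe contains no luciferase and needs no light-producing reaction, so that ceiling doesn't apply. Fluorescent WWE probes still report PAR after 30 minutes at 250 µM. Expect more nuclear PAR signal in treated cells than in vehicle cells, and keep the dose and timing you propose.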